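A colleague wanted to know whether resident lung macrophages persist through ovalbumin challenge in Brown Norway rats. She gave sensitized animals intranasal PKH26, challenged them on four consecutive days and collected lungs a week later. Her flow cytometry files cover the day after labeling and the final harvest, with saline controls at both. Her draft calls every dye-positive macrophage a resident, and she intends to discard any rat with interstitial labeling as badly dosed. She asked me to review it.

Neither harvest shows where the dye went during the challenges. In allergen-exposed mice, dendritic cells can become briefly positive, perhaps by engulfing labeled cells, while monocytes and granulocytes remain negative. Early, final and saline samples can all miss this. The evidence is limited to one mouse model, so she needs to test it in rats.

I would add three or four labeled, challenged rats the day after the first challenge and again around the last, with labeled saline controls. A challenged rat without dye sets the autofluorescence threshold. Using markers validated in rats, she should separate dendritic cells from macrophages before viewing PKH26, then report positive counts and fractions for both, alongside monocytes and granulocytes. If dendritic cells carry dye, her result must survive excluding them more strictly, and residency needs support beyond the label.

She should also keep the rats with interstitial labeling. Intranasal dye can reach cells in that gate, although stray alveolar cells may contribute. Her early files provide a separate baseline for each compartment.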